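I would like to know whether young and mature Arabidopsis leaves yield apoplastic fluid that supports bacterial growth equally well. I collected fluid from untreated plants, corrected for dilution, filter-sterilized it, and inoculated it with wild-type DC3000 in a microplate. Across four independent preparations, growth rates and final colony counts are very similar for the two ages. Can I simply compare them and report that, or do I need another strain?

Your existing strain is sufficient. A coronatine-deficient mutant matters when comparing resistance in living leaves, where DC3000 can hide age differences, probably by suppressing salicylic acid signaling. Your filtered fluid contains no plant cells whose defenses could be suppressed.

Calculate young-minus-mature differences in growth rate and final log₁₀ CFU/mL within each preparation, then report the means with confidence intervals. Tight intervals around zero support similar growth in these fluids. Findings in intact leaves are mixed, so check with both strains if you later extend the question to leaf resistance.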